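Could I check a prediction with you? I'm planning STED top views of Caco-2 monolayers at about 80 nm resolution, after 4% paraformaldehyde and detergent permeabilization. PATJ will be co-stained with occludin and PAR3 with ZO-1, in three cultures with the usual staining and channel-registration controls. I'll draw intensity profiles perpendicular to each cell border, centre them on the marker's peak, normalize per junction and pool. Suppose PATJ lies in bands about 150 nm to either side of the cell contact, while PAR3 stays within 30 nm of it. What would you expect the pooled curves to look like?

Let's draw the cell contact at zero and put the distances beside the blur. PATJ has bands at minus and plus 150 nm, so they are 300 nm apart, nearly four times our 80 nm resolution. PAR3 spans at most 60 nm, which is below it. Antibodies add roughly 10 to 20 nm of displacement, and if we allow roughly 20 to 30 nm of centring scatter, a thin band becomes about 100 to 120 nm wide at half maximum after pooling.

We should ask whether zero means the same thing in both stains, since one uses occludin and the other ZO-1. Occludin sits in the membrane, while ZO-1 epitopes may lie a few tens of nanometres into the cytoplasm. However, both cells contribute ZO-1, so its two unresolved pools merge into one peak over the contact. Unequal labelling might shift an individual peak by roughly 10 to 30 nm, but with no preferred side, this slightly broadens the pooled curve. To create or erase the PATJ pattern, we would need errors of 100 nm or more.

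We might also worry about tilted junctions, because a top view turns height differences into sideways offsets. A protein 200 nm above its marker on a border tilted by 10 degrees moves about 35 nm. That again softens the peaks without merging them. Normalizing each junction changes its weight in the average, but leaves its peak positions alone.

We therefore expect a two-humped PATJ curve, with maxima near minus and plus 150 nm and a clear dip at the occludin peak. PAR3 should give one central peak, roughly 100 to 140 nm wide, overlapping ZO-1, with any splitting within 30 nm unresolved. The pooled PATJ curve can look symmetric even where individual stretches are brighter on one side.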